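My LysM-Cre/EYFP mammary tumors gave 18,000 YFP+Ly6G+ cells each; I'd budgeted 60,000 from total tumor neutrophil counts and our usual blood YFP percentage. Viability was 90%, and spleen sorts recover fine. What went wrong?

Most likely the blood YFP percentage inflated your budget. LysM-Cre/EYFP can label as few as a fifth of mammary tumor neutrophils, enough to explain your shortfall. This varies between models, so check your existing sort files:

1. Gate live CD45+CD11b+Ly6G+ cells, then inspect YFP against a Cre-negative tumor. If it's less frequent than in blood, rebudget as live neutrophils times tumor YFP fraction times sort recovery. Drop YFP unless you need proven recombination, since the labeled minority may be unrepresentative.

2. Compare target events with sorted events. Debris causes aborts, so dilute the sample or enrich with CD45 beads first.

3. Compare sorted events with recovered cells. Tumor neutrophils are fragile and sticky, and viability misses those already lost. Use a 100 µm nozzle and serum-coated tubes.

If yield stays put, pool four tumors per sample.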